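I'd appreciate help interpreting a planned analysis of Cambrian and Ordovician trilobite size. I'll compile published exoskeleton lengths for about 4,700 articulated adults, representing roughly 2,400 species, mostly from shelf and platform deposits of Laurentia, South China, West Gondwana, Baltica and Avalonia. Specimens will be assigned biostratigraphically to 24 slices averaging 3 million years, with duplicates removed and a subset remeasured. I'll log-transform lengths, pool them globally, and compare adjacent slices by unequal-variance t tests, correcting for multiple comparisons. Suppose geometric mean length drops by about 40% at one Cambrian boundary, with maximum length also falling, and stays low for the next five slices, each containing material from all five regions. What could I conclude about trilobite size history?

Let's start with what we measure: the lengths of adults that were preserved intact, collected and published. If trilobite sizes never changed, could that filter produce our step?

Suppose sampling shifted towards a region with smaller fossils. A 40% drop is about 0.5 natural-log units. Even if half our sample switched regions, we would need those regions to differ nearly threefold in typical length, and the new mix would have to persist for roughly 15 million years. Having all five regions present doesn't guarantee equal weights, but it makes that demanding scenario less likely. We would also expect flat trends within regions, which we can check directly. Broadly similar shelf settings likewise make a sustained, worldwide preservation switch unlikely.

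Next, could a few heavily collected small species pull the mean down? We average about 200 specimens per slice and only two per species, so that is unlikely across successive slices. The falling maximum helps, since merely adding small forms wouldn't remove large ones, although maxima do depend on sample size.

We can therefore reasonably conclude that trilobites in these shelf faunas underwent a substantial, widespread size reduction, abrupt at our roughly three-million-year resolution and lasting about 15 million years or more. Within-region plots and species means would be useful confirmation, and I would expect the step to survive them. These data alone won't tell us the cause, or whether lineages shrank or large-bodied groups were replaced by smaller ones.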